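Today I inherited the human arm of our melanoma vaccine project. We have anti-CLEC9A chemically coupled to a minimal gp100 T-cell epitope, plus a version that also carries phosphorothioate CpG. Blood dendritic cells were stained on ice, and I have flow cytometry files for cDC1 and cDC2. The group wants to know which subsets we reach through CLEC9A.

I can't credit all this fluorescence to CLEC9A. A coupled minimal epitope can itself bind dendritic cells on ice, staining receptor-negative cells and surviving receptor blockade. CpG adds another route. I'll preincubate for 15 minutes with unlabelled antibody (100 µg/ml), free epitope (15 µM) or non-stimulatory phosphorothioate oligonucleotide (5 µM), singly and combined, then stain with each conjugate or a similarly loaded isotype. The peptide evidence comes from one epitope in mice, so ours needs testing. If free epitope largely removes isotype-peptide staining, I'll request a longer peptide or, preferably, a genetic antigen fusion.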